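A falling fraction of gene-edited cells seems to say that the edit is harmful. After delivery with polyethylenimine, though, even harmless edits decline, probably because edited cells received the most toxic reagent and fall behind. More generally, multiplication favours whoever carries the least burden.

**Exercise**

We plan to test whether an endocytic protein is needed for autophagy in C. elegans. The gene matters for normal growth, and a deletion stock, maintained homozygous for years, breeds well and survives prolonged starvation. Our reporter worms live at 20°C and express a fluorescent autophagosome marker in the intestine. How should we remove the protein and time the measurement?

**Solution**

This handicap has passed through many generations, giving worms with compensating mutations time to replace the rest, much as lightly dosed cells do. The stock may therefore understate the harm, and a new knockout could die before being scored. Gentler delivery cannot help, since here the alteration itself is costly.

Expect a remake to be sicker than a surprisingly healthy stock. Fresh yeast end3Δ cells die extensively in overnight rapamycin, unlike their probably suppressed library counterpart. Test that suspicion in worms by comparing old and new deletions under starvation. Plan on an auxin-inducible degron, confirm depletion, and score autophagosomes within a few hours, checking survival and including auxin-treated worms without the degron.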